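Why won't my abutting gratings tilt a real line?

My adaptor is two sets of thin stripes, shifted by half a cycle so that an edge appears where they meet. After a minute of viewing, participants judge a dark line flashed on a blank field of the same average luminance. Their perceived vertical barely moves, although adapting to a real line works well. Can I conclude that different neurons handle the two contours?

Not yet. Your stripes disappear at test, and dissimilar backgrounds can hide transfer despite equal luminance. Draw the test line over identical stripes, made continuous so that no illusory edge survives, and positioned halfway between the adapting stripes. Keep the blank field and add short orthogonal lines as luminance-matched comparisons. For each background, subtract unadapted from adapted perceived vertical, then compare those shifts within participants. A larger shift on matching stripes means the blank field understated transfer. Evidence for this is limited, so measure the gain yourself, expecting much less than your real-line aftereffect.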